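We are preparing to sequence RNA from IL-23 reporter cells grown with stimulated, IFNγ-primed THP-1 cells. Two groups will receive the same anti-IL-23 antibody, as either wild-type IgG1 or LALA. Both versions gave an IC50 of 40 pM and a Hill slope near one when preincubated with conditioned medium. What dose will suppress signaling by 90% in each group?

With unit slope, inhibition is C/(C + IC50), so 90% requires C = 9 × IC50. However, your 40 pM reflects antibody binding in advance. Cytokine secreted continuously beside reporters appears roughly tenfold harder to neutralize. Wild-type IgG1 offsets this by anchoring to producer CD64, while LALA cannot.

Wild type therefore needs about 9 × 40 = 360 pM, and LALA about 9 × 10 × 40 = 3,600 pM. Giving LALA 360 pM would only halve signaling. Evidence for that factor is thin, so titrate both in co-culture before sequencing.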